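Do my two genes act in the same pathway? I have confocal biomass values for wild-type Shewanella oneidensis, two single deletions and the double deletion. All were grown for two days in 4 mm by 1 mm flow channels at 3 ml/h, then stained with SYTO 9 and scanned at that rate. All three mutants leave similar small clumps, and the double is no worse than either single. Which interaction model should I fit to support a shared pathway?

Hold off on the fit, because those three values may share a background of unattached cells. Your flow gives only about 1 mPa of wall shear, so settled cells can stay and stain. That background could hide a much worse double mutant and mimic a shared pathway. Extra replicates would preserve the error.

Repeat with a final flush. Increase the flow in spare wild-type channels until nothing drifts and biomass plateaus with structures intact. Give all four strains that same rate and duration in complete medium at growth temperature, viewing the same fields before and after. Return to 3 ml/h, add SYTO 9 and propidium iodide, and check that retained clumps are viable. Nobody has established how large the loose share usually is, so your own images must tell you.

Then express retained biomass relative to wild type. Under a multiplicative model, independent effects predict double = single A × single B. A double resembling the stronger single is consistent with one pathway, provided the singles are far enough above the detection limit to reveal a further drop.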